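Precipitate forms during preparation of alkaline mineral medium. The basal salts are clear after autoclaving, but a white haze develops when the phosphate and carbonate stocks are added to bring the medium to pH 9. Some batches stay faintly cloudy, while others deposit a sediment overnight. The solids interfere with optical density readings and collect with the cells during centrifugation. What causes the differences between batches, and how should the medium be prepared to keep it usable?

The solids are almost certainly calcium and magnesium phosphates and carbonates, which are poorly soluble at pH 9. The medium is close to or beyond saturation, so small differences decide whether it stays hazy or settles. The likeliest are the temperature at mixing and how quickly the stocks go in, followed by pH drift in the carbonate stock and variation in water quality or salt hydrates.

I would prepare it as follows:

1. Check the calcium and magnesium levels. About 0.2 g/L MgSO4·7H2O and 0.02 g/L CaCl2·2H2O suit many alkaliphiles, whereas some neutral recipes contain five to ten times as much.
2. Autoclave the basal salts in deionized water and cool fully to room temperature, because heat promotes precipitation.
3. Sterilize the phosphate separately. Filter-sterilize the 1 M bicarbonate/carbonate stock and keep it tightly capped, since losing CO2 raises its pH.
4. Add chelated trace elements, then phosphate, then carbonate, slowly and with stirring. About 1 to 2 mM phosphate and 50 mM carbonate buffer are reasonable starting points.
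5. Confirm that the pH is 8.8 to 9.0 on a sample, and use the medium that day. Store the components separately.

If haze persists, make small test batches omitting calcium, magnesium or trace elements in turn, and leave them overnight beside a complete control. Halve whichever component is responsible, or try pH 8.5 to 8.7, and check that growth is unchanged. Filtering after the precipitate has settled is a last resort, because it removes variable amounts of phosphate and trace metals.

For cultures already in cloudy medium, bring an OD sample to about pH 6 with dilute acid, let the bubbles clear and read promptly against a similarly treated blank. Try this on uninoculated medium first, where clearing also confirms that the haze is mineral. Before harvesting, a minute at about 100 × g removes coarse sediment while leaving most cells suspended.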